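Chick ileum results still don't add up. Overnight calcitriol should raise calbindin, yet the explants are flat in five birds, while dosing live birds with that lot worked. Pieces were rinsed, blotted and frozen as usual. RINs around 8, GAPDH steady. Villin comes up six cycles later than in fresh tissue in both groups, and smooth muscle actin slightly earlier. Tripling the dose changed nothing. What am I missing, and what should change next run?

Your explants have almost certainly lost most of their epithelium, which is where calbindin is induced, so you may be discarding the response with the medium. Six cycles means roughly 60-fold less villin, and the earlier smooth muscle actin fits a sample that is now mostly gut wall. Surviving muscle would still give good RINs and steady GAPDH, and more calcitriol can't help if the enterocytes are gone.

The likeliest cause is villi shedding overnight, especially as submerged, full-thickness intestine quickly becomes hypoxic. Rinsing and blotting can then strip off loosened epithelium, leaving your signal on the paper. Rough preparation could also remove it before culture starts.

Next run, collect the shed villi as their own RNA sample. Skip blotting, collect the medium and gentle cold PBS rinses with a wide-bore tip, and try 500 × g for five minutes at 4 °C. Check a little of the pellet for villi by microscopy and lyse the rest immediately, separately from the wall, which could dilute the response. Shed chick villi may not stay responsive, so compare RNA yield, integrity, villin and calbindin in treated and control pellets. Match pieces within each bird for Peyer's patches, since nearby villi may respond differently.

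To locate the loss, take pieces from one bird fresh, just after preparation, and at 3 hours, 6 hours and overnight. At each point, freeze one without rinsing or blotting, process one as usual, and fix one directly for H&E. If villin falls only after rinsing and blotting, it's the harvest. If it falls with time however you harvest, it's the culture, and if it's low straight after preparation, it's the dissection.

To limit shedding, get tissue into cold, oxygenated buffer immediately and into culture within about 30 minutes. Open it, handle only the edges, and lay 2 to 3 mm pieces mucosa up on inserts or grids, barely covered with medium, in 95% oxygen and 5% CO2 if available. Return to your original dose (10 to 100 nM is usual) and add a harvest at 6 hours, which should be long enough for calbindin mRNA to rise. Drop those pieces straight into lysis reagent.

Check their villin first, aiming for within about two cycles of fresh tissue, and add CYP24A1 as a sensitive marker of calcitriol response. If villin holds and CYP24A1 rises without calbindin, baseline expression may already be high in vitamin D-replete birds. If you need overnight exposure and the pellets are degraded or flat, switch to late embryonic duodenum, the classic organ culture for calbindin induction.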